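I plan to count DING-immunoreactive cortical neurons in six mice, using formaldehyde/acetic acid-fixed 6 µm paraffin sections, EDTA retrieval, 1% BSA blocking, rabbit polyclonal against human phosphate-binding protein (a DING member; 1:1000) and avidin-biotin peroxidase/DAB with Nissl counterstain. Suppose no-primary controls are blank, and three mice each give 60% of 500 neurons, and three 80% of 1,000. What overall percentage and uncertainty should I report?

Avidin-biotin staining was developed for fixed tissue sections and relies on accessible epitopes, low endogenous detection signal and a selective antibody. Thin, retrieved paraffin sections of mouse cortex are conventional material for it. EDTA retrieval can expose endogenous biotin, but identically processed blank no-primary controls exclude appreciable signal from biotin, peroxidase or the secondary antibody.

Those controls cannot show whether the polyclonal itself sticks nonspecifically. To distort the count, such binding would have to push many neurons over the scoring threshold. At 1:1000 with blocking, and with 20–40% of neurons remaining negative, general stickiness is not the likeliest explanation. Recognition of another protein remains possible, particularly since the genetic origin of mammalian DING proteins is unsettled. Preimmune serum and antigen preabsorption would help support a claim about protein identity, but the stated endpoint is immunoreactivity.

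Weighting has a definite effect. Pooling gives 3,300 of 4,500 neurons, or 73.3%, with a binomial 95% interval of about ±1.3 points. That gives three mice double weight and ignores differences between animals far larger than counting error. Treating each mouse as one observation gives a mean of 70%, a standard deviation of 11.0 points and a standard error of 4.5 points. With five degrees of freedom, t is 2.571, giving a margin of 11.5 points.

The report should state that 70% of cortical neurons were DING-immunoreactive (SD 11 points, 95% confidence interval 58.5–81.5%, six mice). All six values should be shown, noting that the higher percentages came from the larger counts.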